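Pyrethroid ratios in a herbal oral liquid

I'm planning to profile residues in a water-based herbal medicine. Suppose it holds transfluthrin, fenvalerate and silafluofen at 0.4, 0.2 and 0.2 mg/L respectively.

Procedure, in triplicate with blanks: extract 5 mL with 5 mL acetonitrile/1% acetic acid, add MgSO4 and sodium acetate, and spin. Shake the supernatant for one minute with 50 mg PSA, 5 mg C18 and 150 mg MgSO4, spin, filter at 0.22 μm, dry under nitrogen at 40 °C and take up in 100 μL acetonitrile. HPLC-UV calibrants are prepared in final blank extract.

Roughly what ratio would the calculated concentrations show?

What separates my samples from my calibrants is the preparation, since only the sample pesticides go through extraction, cleanup and drying. Shared losses cancel in a ratio, so I need to look for selective ones.

All three compounds are very hydrophobic and should strongly favour the acetonitrile layer. None has an acidic group for PSA to retain. Silafluofen is the likeliest to stick to C18 or the filter, but 5 mg of sorbent and a compatible membrane compete poorly with millilitres of acetonitrile.

Evaporation deserves more thought, because transfluthrin is much more volatile than the other two, and its loss would not cancel. I would have to lose half to turn 2:1:1 into 1:1:1. Its vapour pressure is still only roughly millipascals at room temperature, against about ten kilopascals for acetonitrile, so very little leaves while solvent remains. Afterwards, the herbal residue should help retain it. Prolonged blowing on a dry tube could matter, but ordinary drying at 40 °C should cost only a modest fraction.

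I therefore expect roughly 2:1:1 for transfluthrin, fenvalerate and silafluofen, with transfluthrin perhaps slightly low. I would stop the nitrogen just at dryness and confirm recovery with a blank spiked before extraction.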